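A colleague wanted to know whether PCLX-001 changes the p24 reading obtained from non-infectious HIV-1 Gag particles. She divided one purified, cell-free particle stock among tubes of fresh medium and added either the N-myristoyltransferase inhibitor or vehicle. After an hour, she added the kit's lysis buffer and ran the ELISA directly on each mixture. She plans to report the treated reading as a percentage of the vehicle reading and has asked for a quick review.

Her approach is sound. Direct p24 readings become misleading when the inhibitor acts on Gag-producing cells, which can stop making particles yet apparently release enough soluble Gag to raise the total. Her tubes contain no cells, and each received the same amount of finished particles, so no additional Gag can enter the medium. Pelleting would add nothing to this question. She should calculate 100 times the treated reading divided by the vehicle reading, as planned. A value near 100%, within replicate variation, would indicate no detectable interference at that concentration.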